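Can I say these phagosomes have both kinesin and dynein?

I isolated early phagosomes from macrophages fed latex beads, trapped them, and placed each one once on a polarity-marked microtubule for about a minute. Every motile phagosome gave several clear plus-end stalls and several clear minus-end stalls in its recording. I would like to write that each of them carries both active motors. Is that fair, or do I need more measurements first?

Yes, that is fair, and your recordings are enough. A single placement causes trouble when a cargo pulls only one way and someone concludes that the other motor is missing. That motor could be sitting out of the microtubule's reach, so such a cargo needs to be released, allowed to tumble and tested again. Yours already stalled in both directions, which means that both motors have shown themselves. Another orientation could not undo that finding. Score the motile phagosomes as carrying both, and state your criteria for a clear stall.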